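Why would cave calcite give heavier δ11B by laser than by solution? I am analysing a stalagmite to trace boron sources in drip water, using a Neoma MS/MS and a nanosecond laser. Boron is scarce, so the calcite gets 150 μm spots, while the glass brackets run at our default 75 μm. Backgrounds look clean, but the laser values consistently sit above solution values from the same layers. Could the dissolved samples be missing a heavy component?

Opening up only the sample spot is the usual way to gain signal, but on this system it biases carbonate δ11B high, contrary to the low bias that plasma loading predicts. Rule that out first. Rerun calcite and glass at the same diameter, within 10 μm, with identical fluence, repetition rate and mode, however differently they ablate. If the calcite needs 150 μm, use that on the glass too, and verify accuracy with a known carbonate. The effect is thinly documented and depends on the material, so remeasure instead of subtracting a fixed offset.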